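Dear colleague,

A hasty reader, seeing bacteria grow on the iron-carrying protein transferrin without its receptor, would call the receptor dispensable. Yet with more iron-binding chelator in the agar, the mutant fails while normal cells thrive. Another transporter was probably collecting iron that transferrin had released.

Likewise, cells lacking the sorting factor AP-1 can export protein from the Golgi at normal speed, because tubules drawn along microtubules carry it away. Disrupt the microtubules and the defect appears. In both cases, a second route conceals the loss of the first.

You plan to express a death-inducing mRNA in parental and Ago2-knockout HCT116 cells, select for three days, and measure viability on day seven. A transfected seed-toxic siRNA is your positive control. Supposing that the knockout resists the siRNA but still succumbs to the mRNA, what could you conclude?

You too are closing one route and watching only the outcome. Ago2 corresponds to the receptor or AP-1, and the remaining Argonautes are the probable bypass. You could wrongly discard RNAi.

What the analogies can't tell you is that delivery may matter: Ago2 loss can block a transfected siRNA while leaving expressed shRNAs lethal. Experience elsewhere is mixed, so test your cells. Express two known seed-acting shRNAs and a scrambled control in both genotypes, with your mRNA's vector, selection and timing, and confirm expression. If both lose their effect while the mRNA kills, you have evidence against RNAi. Otherwise, write only that Ago2 isn't required and RNAi remains possible.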